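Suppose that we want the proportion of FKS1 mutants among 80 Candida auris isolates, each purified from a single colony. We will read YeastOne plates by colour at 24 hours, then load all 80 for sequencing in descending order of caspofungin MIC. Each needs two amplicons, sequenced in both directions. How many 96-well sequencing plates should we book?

Mixed cultures could force repeat runs, but these isolates have been purified.

The ranking rests on a metabolic signal, and cells can keep metabolising while their growth is suppressed. Wild-type C. auris can thus turn an entire caspofungin row pink and appear resistant. When that MIC is itself the result, such rows need reading at about 50% growth reduction, with colour-read micafungin and anidulafungin as a cross-check.

To mislead us, however, the colour must decide how an isolate is classified or whether it is examined. Here every isolate is sequenced, and the sequence alone determines the count. A falsely high MIC merely changes a position in the queue. Read by colour as planned, and book four plates for the 320 reactions, leaving 64 wells for controls.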